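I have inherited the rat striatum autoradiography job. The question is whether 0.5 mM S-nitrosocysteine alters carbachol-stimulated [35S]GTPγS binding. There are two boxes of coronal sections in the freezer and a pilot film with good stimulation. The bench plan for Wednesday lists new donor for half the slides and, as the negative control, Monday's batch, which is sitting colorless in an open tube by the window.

I should run Monday's batch as a treatment of its own and use untreated and pH-matched vehicle slides as my references. Being colorless only means the donor has decayed. CysNO left that long in air and light can wipe out most receptor-stimulated binding, although fresh material strengthens the muscarinic response. Against such a flattened baseline, almost anything would look like enhancement.

Breakdown products are the likely culprit, but the evidence is just a qualitative observation under one aging condition. I will check my tube against carbachol, lysophosphatidic acid and an adenosine A1 agonist. A1 hardly responds to fresh donor, so losing it along with the others would disqualify the tube. If everything matches the references, I can keep it.

Every condition needs basal slides, since fresh donor can lift background. I will report 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).

For specificity, I want the effect erased by 1 mM dithiothreitol during labeling, reproduced by fresh S-nitrosoglutathione, and absent with nitroprusside and 8-bromo-cGMP. Even then, I cannot exclude S-thiolation.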